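Adding bulk or charge to a protein can alter its interactions while leaving it outwardly normal.

Two related fungi secrete small, interchangeable proteins. Give both the same tag in the same place, and one keeps working while the other fails, despite arriving at its proper destination. The reason for the difference is unknown.

In mouse brain slices, the clock protein PER2 keeps nearly normal time when joined to luciferase. However, extra CRY1, its binding partner, slows this clock less than one with unmodified PER2. The fusion may affect their contact, though other differences between mouse lines could contribute.

Each fusion passes one check while differing in another respect.

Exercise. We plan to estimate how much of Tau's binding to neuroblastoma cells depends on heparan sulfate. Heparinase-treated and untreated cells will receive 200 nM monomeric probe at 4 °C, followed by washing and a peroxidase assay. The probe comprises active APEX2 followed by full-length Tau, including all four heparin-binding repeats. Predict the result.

Solution. A single fusion represents the native ligand, and its added mass may disturb contacts that nobody has checked. Active enzyme and complete repeats offer the same limited comfort as correct delivery or normal timekeeping. For this particular design, expect signals near background with or without heparinase. The missing decrease could be misread as independence from heparan sulfate.

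APEX2 at Tau's N-terminus can abolish cell binding even with every repeat present, probably by screening off an N-terminal membrane-binding region. Rebuild with APEX2 at the C-terminus. Titrate both orientations and free enzyme around 200 nM, serum-free, for 30 minutes at 4 °C. Wash cold, correct for specific activity, and subtract the free enzyme signal. Attempt the heparinase comparison only once net binding rises with dose.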